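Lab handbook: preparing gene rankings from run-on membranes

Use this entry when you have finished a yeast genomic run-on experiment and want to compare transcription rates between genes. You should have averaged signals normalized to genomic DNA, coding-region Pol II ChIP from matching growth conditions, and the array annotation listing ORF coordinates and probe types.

1. Z-score both log2 datasets over shared genes so their trends are comparable. Save the run-on mean and standard deviation (SD).
2. Group genes by probe design, since labeling favors 3′ ends.
3. Fit each assay against ORF length by lowess within groups. Merely closing the jump between groups leaves short genes overrated.
4. Set bias = run-on curve − ChIP curve, because any decline beyond ChIP's is presumed technical. Stop if the curves agree.
5. Rank on (run-on z − bias) × SD + mean, which keeps only the length trend ChIP supports.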